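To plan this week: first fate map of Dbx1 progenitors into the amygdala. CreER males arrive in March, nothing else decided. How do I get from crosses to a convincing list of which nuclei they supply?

I'd cross the males to homozygous Ai14 females, give single tamoxifen pulses at E9.5, E10.5, E11.5 or E12.5, and map offspring at P21 to P30, when the nuclei are distinct. This week, order the reporters and get approval for dosing and fostering, since tamoxifen often disrupts delivery.

Pilot E10.5 first at about 50 mg/kg by gavage, counting noon on plug day as E0.5. Collect some embryos 24 to 48 hours later to compare labeling with Dbx1 RNA, and keep oil-only litters to measure leak. Both the ventral pallium and preoptic area express Dbx1, so add E13.5 and E15.5 samples to follow their separate routes.

For the main series, aim for five or six animals per pulse from at least three litters, including both sexes. Cut 40 µm coronal sections and count every fourth. Draw boundaries with tdTomato hidden, using an atlas, NeuN and adjacent acetylcholinesterase staining. Report labeled neurons as a percentage of all neurons per nucleus, per animal, and classify them with Gad1, Slc17a6 and Slc17a7 probes. Expect excitatory cells in basolateral and cortical nuclei, and preoptic-derived inhibitory cells in the medial nucleus.

List a nucleus when labeling exceeds controls reproducibly across litters. Because CreER is mosaic, absence is weaker evidence, so check important negatives with constitutive Dbx1-Cre. If you substitute ROSA26R lacZ for Ai14, it may miss some neurons in certain lineages, though it labels most with other drivers. If a key nucleus stays blank with it despite good timing and recombination, cross-check at the same age with the neuronal Tau-mGFP-nLacZ reporter. Allow six to nine months from March.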